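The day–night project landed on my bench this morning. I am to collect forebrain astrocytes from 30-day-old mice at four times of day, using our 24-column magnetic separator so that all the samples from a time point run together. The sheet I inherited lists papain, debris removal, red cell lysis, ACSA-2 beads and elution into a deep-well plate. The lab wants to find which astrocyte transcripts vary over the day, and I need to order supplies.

Running columns in parallel does nothing to change what the antibody catches. At this age I could end up with three-fifths astrocytes and a third O4-positive oligodendroglia, probably through shared ATP1B2. I would then be crediting their daily rhythms to astrocytes. Reloading the eluate would just catch the same bead-coated cells.

So I need anti-O4 beads, extra columns and another collection plate. After Fc blocking, I will incubate with those beads for 15 minutes in the fridge, wash and load the separator. The plate must be underneath from the start, because the unbound cells and rinses are my sample. Once that pass is finished, I can pellet them and begin ACSA-2 labelling. Combining the two beads would trap my astrocytes with the discards.

I am pencilling in about 85% purity, with several percent O4-positive cells left, but that is a loosely supported figure. I will rehearse on one suspension, with and without the extra pass, counting recovery and staining for ACSA-2, O4 and dead cells. Every time point will get that stain too.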